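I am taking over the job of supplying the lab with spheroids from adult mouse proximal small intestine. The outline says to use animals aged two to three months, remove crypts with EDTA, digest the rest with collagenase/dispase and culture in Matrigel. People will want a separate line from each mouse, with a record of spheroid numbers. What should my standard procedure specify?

The words "culture in Matrigel" hide the most important choice. Plain domes are said to yield spheroids from just one mouse in three or thereabouts. If I treated that as normal, I would keep wasting animals, because a two-layer sandwich gives reliable cultures from this tissue.

My procedure will specify the 5 cm segment beginning 0.5 cm past the gastric-duodenal junction. Following crypt release and digestion, I strain, wash and resuspend in liquid ENR medium, which contains EGF, Noggin and R-spondin. I should underline "liquid", because habit will have me reaching for cold gel. The suspension goes on Matrigel that is already solid and stays for 1 h at 37°C in 5% CO2. I clear away the medium and whatever has not stuck, then cover the cells with gel. When it has set, I add ENR with 10 µM Y-27632.

Afterwards I will change to basal medium at 48 h, feed on alternate days and passage into domes every 4–6 days. I am making the sandwich our default for every fresh digest of this kind.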